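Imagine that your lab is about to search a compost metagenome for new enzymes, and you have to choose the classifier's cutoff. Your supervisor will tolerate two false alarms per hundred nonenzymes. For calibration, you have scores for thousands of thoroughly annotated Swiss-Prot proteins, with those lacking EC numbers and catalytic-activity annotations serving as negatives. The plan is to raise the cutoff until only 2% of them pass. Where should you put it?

Before you move that cutoff, ask what is in the negative pile. Even a thorough entry may mention catalysis only in its name, family or Gene Ontology terms. Suppose one negative in twenty is an enzyme and your model catches half of those. That is already 2.5%, without one real mistake. You would tighten the cutoff and throw away good compost candidates.

So hide the scores, pull current annotations for every negative, and make four groups. Explicit catalytic annotation means enzyme. A suggestive name or family means likely enzyme, once you have screened out inhibitors, pseudoenzymes and noncatalytic subunits. A recognized noncatalytic job with no catalytic evidence means nonenzyme. Everything else is uncertain.

Now uncover the scores and compare the groups. If positive calls gather in the first two, the labels are probably distorting your calibration. Find the cutoff that passes 2% of supported nonenzymes, then repeat with the uncertain group included, because the clear cases may be easy. Show your supervisor both. And assay some candidates, since homology-based annotations can share your model's mistakes.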